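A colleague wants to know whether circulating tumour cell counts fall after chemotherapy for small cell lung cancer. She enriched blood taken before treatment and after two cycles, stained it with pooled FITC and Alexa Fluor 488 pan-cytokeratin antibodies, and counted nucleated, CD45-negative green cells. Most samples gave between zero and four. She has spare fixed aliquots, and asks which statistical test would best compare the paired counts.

Each count arises from cells that survive processing and then shine above a threshold. Small cell tumours can carry so little cytokeratin that pooled direct conjugates miss about nine cells in ten, however many isoforms they recognise. A falling count could therefore mean dimmer cells, and no statistical test can tell.

She should first stain the spare aliquots indirectly, so that several fluorescent secondaries gather on each primary. After permeabilisation and Fc blocking, apply unlabelled CK3-6H5, AE1 and AE3, initially at 5 µg/mL, for 30 minutes. Wash three times, add Alexa Fluor 488 anti-mouse IgG1 at 10 µg/mL with CD45-PE and DAPI for 20 minutes, and wash three times again. The CD45 antibody must belong to another subclass, such as IgG2a clone 5B1, or leukocytes will turn green.

Before using patient material, she should set thresholds with unspiked blood and a no-primary control, and measure recovery of a weakly expressing line. Support for this approach comes from a few cultured lines, and cytokeratin-negative cells stay invisible, so her eventual comparison concerns detectable cells only.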